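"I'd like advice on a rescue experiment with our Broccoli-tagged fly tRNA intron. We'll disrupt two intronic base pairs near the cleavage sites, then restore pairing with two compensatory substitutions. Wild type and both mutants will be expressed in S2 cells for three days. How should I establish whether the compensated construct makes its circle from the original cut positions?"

"Restoring the pairing doesn't restore the sequence, so you'll be testing for sameness between molecules that still differ. Any method that sorts by movement through a matrix can respond to such differences, particularly in closed strands, which may remain partly structured under denaturing conditions.

"Your compensated circle will carry four changed bases. If you require it to line up with wild type on a gel, you could reject a perfectly good rescue.

"That many substitutions can be enough to slow a tRNA intron circle consistently in urea while its junction stays the same. Nor would a doublet establish partial rescue, since circles with a single junction sequence can run as two bands. Altered folding or base modification is the best current guess for both effects.

"Make the junction your criterion. Prepare cDNA from all three constructs, amplify with primers pointing away from each other within the intron, and sequence several clones of each. Align them to the corresponding precursors and compare the boundaries. If they agree, report no detectable change in cut position, and mention shape or modification as possible reasons for any shift. Don't raise altered cleavage unless the reads show it."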